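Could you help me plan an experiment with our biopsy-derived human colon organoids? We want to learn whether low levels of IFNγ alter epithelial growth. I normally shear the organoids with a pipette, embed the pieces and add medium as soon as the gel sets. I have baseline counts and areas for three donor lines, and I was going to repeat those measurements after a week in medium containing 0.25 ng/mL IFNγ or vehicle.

Each organoid you count begins as a wounded fragment that must survive before growing. In mouse intestinal cultures, your dose reduces establishment when given immediately, but not after 90 minutes of recovery. Vehicle controls miss this interaction.

Human recovery time needs its own pilot. Plate in cytokine-free medium, then dose immediately, at 90 minutes or at 24 hours, each with matched vehicle. Divide viable organoids by fragments seeded, and choose a delay without excess loss. If none qualifies, wait longer or lower the dose. Provisionally limit exposure to four days, since five can deplete mouse stem cells.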